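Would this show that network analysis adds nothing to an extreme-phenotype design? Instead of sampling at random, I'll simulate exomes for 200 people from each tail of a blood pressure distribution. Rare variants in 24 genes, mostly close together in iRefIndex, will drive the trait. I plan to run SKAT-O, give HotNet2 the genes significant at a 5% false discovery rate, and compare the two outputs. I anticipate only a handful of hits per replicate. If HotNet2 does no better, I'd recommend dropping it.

No, because your input rule would decide the comparison in advance. With a handful of hits, HotNet2 won't even run, since it requires 20 genes. Where a strict cutoff does supply enough, it pulls sensitivity toward that of single-gene testing. Sampling the tails still leaves you with underpowered SKAT-O results, in which causal genes often rank well without being significant. HotNet2 acts like a filter on the list it receives, so those genes need to be on it.

Here is a fair comparison.

1. In each replicate, admit every gene with a false discovery rate below 0.5. This only selects input and declares nothing associated.
2. Whenever fewer than 20 are admitted, which will be usual, use the 20 lowest p-values.
3. Use −log p as the heat for that set, with zero for the rest of the network.
4. Run HotNet2 with a rule for the edge threshold, δ, settled beforehand. If you also tune δ against the known answers, label that result as a best case.
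5. For both HotNet2's output and SKAT-O's top-ranked list, calculate precision as causal genes reported divided by all genes reported. Calculate sensitivity as causal genes reported divided by 24.

Don't overcorrect by heating the top 50 or 100, as most reported genes will then be noncausal. A local false discovery rate inflection is no safer, usually giving either poor sensitivity or very poor precision.

With this many causal genes, expect HotNet2 to improve precision without improving sensitivity. Connectivity is probably what distinguishes the true genes from high-ranking null ones. Best-case precision spans roughly 50–90% depending on cohort size, and your replicates will show where your sampling scheme lands.

A comparison that only counts true genes found would miss that benefit. Change the input, measure both quantities, and base your recommendation on whether the cleaner list is worth the computing time.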